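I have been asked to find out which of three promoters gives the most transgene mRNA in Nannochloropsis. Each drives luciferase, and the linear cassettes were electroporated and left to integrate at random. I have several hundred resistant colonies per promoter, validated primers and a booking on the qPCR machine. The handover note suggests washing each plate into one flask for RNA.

First I need to know how many colonies express. If few do, silent cells could dilute the transcript toward background and flatten the promoter differences. I will assay luciferase in equal numbers of clones per promoter against the parent. If positives are scarce, I will extract RNA from each promoter's brightest five, reporting a comparison of top expressers with the fraction expressing listed separately. This precaution rests on thin Chlamydomonas evidence, and labs' results vary, so I will check whether mRNA follows light output in both selected and whole-plate cultures.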